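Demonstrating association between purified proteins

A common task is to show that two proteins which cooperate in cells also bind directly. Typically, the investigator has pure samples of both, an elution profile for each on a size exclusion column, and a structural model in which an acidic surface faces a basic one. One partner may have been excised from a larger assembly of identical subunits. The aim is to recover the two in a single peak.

For such a pair, begin nearly free of salt. Dissolved ions screen complementary charges, and chromatography continually dilutes and separates the partners. A contact that works in physiological medium may consequently survive the column at 5 mM NaCl but scarcely at 10 mM. The customary compromise of 50 mM limits adsorption at the possible cost of the entire complex.

Use 20 mM HEPES, 5 mM NaCl, pH 7.2, for dialysis, incubation and elution. Incubate two equivalents of the smaller partner with one of the larger for five minutes on ice. If the proteins aggregate, the approach is unsuitable. Otherwise, run the mixture and each component separately, and establish co-elution by SDS-PAGE. Unbound basic protein may remain on the resin until washed off with high salt. This is tolerable, although its absence proves nothing.

Since these thresholds have a narrow experimental basis, increase the salt in small increments for each new pair. Low ionic strength also promotes spurious association, so corroborate without a column, for example by native mass spectrometry near 5 mM ammonium acetate. Physiological relevance requires its own evidence.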